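A fly that climbs badly on its first adult day may have been damaged by a gene knockdown that was meant to be off. A drug-stabilised repressor is supposed to postpone the knockdown until adulthood, but at 25°C it holds only partly. Injury during development then resembles swift adult degeneration.

A fly reporter for nerve terminals can mislead too. It should glow only in neurons selected by a genetic driver, yet can stain one brain region with unrelated drivers, possibly because it is expressed without them. The spots look like real output sites.

The mechanisms need not be alike. In both cases, an unmeasured background is taken for zero.

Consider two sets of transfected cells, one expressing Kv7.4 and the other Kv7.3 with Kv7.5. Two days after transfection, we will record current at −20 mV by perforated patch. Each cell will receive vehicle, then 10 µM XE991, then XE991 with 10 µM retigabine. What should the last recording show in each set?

The easy prediction, almost no current in either, again treats a suppressed system as empty. XE991 is our repressor, and unblocked current our leak, with the added difficulty that retigabine enlarges whatever is left. A returning current could then be mistaken for a second drug target.

The size of the leak is a particular fact about each subunit. Half-block takes 1–5 µM XE991 for Kv7.4, but about 60 µM for Kv7.5. At 10 µM, expect under a fifth of Kv7.4 current to remain, against roughly half for Kv7.3/7.5. Merely doubling that half restores it all. Retigabine can therefore carry the heteromer above baseline while barely rescuing Kv7.4.

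Not every laboratory finds this, so verify it. In each set, divide the current regained with retigabine by the current lost to XE991; one means full rescue. Invoke another target only if the response survives measured, near-complete block.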